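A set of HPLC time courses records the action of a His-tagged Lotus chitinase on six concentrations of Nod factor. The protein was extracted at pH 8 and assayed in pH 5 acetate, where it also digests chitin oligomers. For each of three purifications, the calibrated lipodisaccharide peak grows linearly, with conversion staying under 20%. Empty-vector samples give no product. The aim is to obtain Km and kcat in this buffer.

Product arises from bound substrate, so v = kcat[ES]. At steady state, [ES] = [E][S]/(Km + [S]), where [E] is total molar enzyme. Hence v = Vmax[S]/(Km + [S]), with kcat = Vmax/[E].

Had only chitin been cleaved, a zero rate might reflect the conditions, warranting pH 7.5 extraction, immediate glycerol and neutralisation, and fresh testing at pH 7. Here Nod factor product accumulates steadily, so there is no false negative to resolve. Take each slope as v, fit each purification separately, and report the mean constants and their spread for pH 5.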